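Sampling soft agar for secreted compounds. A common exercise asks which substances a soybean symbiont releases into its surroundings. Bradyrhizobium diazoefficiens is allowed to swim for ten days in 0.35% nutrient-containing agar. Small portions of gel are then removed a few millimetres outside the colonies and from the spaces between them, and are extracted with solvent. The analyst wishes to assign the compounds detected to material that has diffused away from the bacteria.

Labelling these extracts cell-free could mistake cell contents for secretions. Transparent gel may hold roughly 10⁷ CFU/ml at 4 mm from the margin and 10⁸ between colonies. Projecting a steep exponential decline from a presumed visibility limit can understate the first figure 100-fold, because appearance is a poor guide to density in agar.

Count a parallel sample by dispersing it, plating total dilutions of 10⁻² to 10⁻⁶, and dividing colonies by plated millilitres times dilution. Use uninoculated agar as the cell-free control. The quoted densities describe one strain and medium, so verify them locally.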